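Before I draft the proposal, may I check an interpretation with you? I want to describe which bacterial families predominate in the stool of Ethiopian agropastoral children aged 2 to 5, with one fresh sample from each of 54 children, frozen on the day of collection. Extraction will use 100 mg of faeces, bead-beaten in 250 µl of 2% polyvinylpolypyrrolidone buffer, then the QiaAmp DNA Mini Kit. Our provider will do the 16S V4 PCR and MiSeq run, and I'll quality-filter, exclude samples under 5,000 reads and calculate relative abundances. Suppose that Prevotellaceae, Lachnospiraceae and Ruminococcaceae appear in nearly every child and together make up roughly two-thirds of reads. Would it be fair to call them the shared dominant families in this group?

My first thought is what the buffer, beads, tubes, columns and PCR reagents might add, since any can carry bacterial DNA. To create this pattern, though, they would have to rival 100 mg of stool, which holds roughly a billion to ten billion bacteria. Reagent background is ordinarily many orders of magnitude lower, and tends to consist of water and skin organisms, whereas these families are gut anaerobes. Carryover between samples could add a few gut reads, but hardly two-thirds of the total. I would include an extraction blank, mainly for interpreting rare taxa.

Next I wonder whether handling favours particular families. Polyvinylpolypyrrolidone binds phenolic inhibitors, and I see no reason for it or the silica column to select strongly among bacterial genomes. Bead-beating helps open the tough Gram-positive cells, while its shearing leaves ample template for the short V4 region. Air and freezing kill many anaerobes but leave their DNA, and same-day freezing limits overgrowth. Residual lysis bias, primer preference and 16S copy number could shift the percentages or reorder the three, but would need to be extreme to make minor families look dominant. The 5,000-read cutoff is ample for groups this abundant.

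So yes, I would call them the shared dominant families in the sampled children, by relative 16S read abundance. I would report each family's prevalence, median and range, along with how many of the 54 samples passed filtering, so readers can see that the dominance holds across children.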